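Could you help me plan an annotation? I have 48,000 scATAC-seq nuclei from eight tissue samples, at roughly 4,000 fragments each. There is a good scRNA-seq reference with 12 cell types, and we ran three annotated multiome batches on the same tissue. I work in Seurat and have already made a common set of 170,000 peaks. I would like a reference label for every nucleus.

Use Seurat bridge integration, but feed it gene activity as the ATAC modality. Although it was designed for peaks, nearly all of yours will be empty in any given nucleus. Gene totals can classify better, seemingly because their lower sparsity more than repays the loss of distant enhancers.

First, run Signac's GeneActivity on the multiome and query fragments, covering gene bodies plus 2 kb upstream. Match the gene list and normalization exactly.

Next, build the multiome's ATAC reduction from that matrix and project your eight samples into it. This is the essential change, since reusing a peak reduction would bypass the new counts. Then transfer the 12 labels as usual, with the multiome still linking RNA to ATAC.

Finally, measure the benefit, because it has not been established across tissues. Put both annotations into shared categories, rotate which batch is the bridge, and label the other two using only ATAC. Do this with each input, and keep whichever has the lower misclassification rate averaged over cell types.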